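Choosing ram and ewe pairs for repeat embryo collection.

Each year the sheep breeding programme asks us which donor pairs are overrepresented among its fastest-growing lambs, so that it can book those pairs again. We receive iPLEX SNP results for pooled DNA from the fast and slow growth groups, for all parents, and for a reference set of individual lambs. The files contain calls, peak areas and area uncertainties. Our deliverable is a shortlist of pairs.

1. Subtract each peak's uncertainty from its area in every sample, giving x (allele A) and y (allele B). Absent alleles often register small areas, and this can sharpen homozygote clusters while scarcely shifting heterozygotes.

2. Discard assays with x + y under about 3, since they carry little signal. Zero the remaining negatives and compute p = atan2(y, x)/(π/2) in radians.

3. Plot clusters with and without subtraction, because the evidence is limited and clean panels may not benefit.

4. Map each SNP's AA, AB and BB means to 0, 0.5 and 1, interpolating pools linearly and clamping beyond. Correcting only heterozygote imbalance leaves displaced homozygotes uncorrected, which can credit lambs to the wrong pair.

5. Verify one pool against its genotyped members, as subtraction could remove rare alleles.

6. Fit pool frequencies to parental mean frequencies by nonnegative least squares, weighting by the bracketing clusters' squared Welch t-statistic to favour well-separated SNPs. Rescale shares to total one.

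7. Shortlist only pairs with much larger shares among fast lambs, because small panels give rough estimates.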